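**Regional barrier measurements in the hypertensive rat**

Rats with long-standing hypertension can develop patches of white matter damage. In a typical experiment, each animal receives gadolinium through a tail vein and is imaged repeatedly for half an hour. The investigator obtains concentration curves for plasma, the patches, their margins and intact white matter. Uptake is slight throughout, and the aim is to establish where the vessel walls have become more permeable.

Contrast accumulates at a rate set jointly by wall permeability and the amount of wall present. The Patlak slope, PS, estimates their product, so ranking regions by slope does not rank their permeability.

For each region's averaged curve, plot Ct/Cp against (∫Cp dt)/Cp, where Ct and Cp are tissue and plasma concentrations. Record the slope and the intercept, plasma volume (vp). This fit is unsuitable for rapidly leaking tissue.

Next, model PS by region, with repeated measures within each rat. After checking that regions overlap in vp and show similar linear relationships with PS, refit with vp as a covariate. Present regional vp, its coefficient and both sets of contrasts with confidence intervals.

Adjustment is imperfect because a vessel's volume grows with its radius squared, while its surface grows only with radius. A lesion with sparse, dilated vessels can thus hold more plasma behind less wall. An excess that disappears on adjustment may still reflect leakier vessels, and one that persists is only suggestive. Laboratories disagree about the direction of vp changes in lesions and margins, so establish each in your own animals.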